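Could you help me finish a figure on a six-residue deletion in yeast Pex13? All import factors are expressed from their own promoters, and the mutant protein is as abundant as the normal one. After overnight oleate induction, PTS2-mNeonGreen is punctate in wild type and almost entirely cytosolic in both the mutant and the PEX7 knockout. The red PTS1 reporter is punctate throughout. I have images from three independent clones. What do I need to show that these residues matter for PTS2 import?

You can answer this with the images you have. Extra work is needed when a mutant looks normal, because surplus Pex7 can sustain delivery and conceal a fault. In that case, you would lower Pex7 to a level that still supports wild type and retest. Your mutant already leaves PTS2 cargo in the cytosol at native expression, so depletion is unnecessary.

1. Outline peroxisomes in the PTS1 channel, so that you include organelles with no green signal.
2. Subtract background and divide mean peroxisomal intensity by mean cytosolic intensity for each reporter in each cell.
3. Average within each clone, and plot mutant, wild type and knockout together, treating clones as the replicates.
4. Confirm that the PTS1 ratio is comparable between strains, since a drop in both reporters would suggest a general import problem.

If the numbers agree with the images, report that the residues are required for efficient PTS2 import under your growth conditions. Leave open whether Pex7 enters poorly or fails to return, since your claim does not depend on that distinction.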